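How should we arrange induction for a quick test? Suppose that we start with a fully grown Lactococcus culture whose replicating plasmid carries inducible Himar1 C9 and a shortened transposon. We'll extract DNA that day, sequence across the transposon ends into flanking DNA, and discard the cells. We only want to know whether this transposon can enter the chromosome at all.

Most people would worry about mistaking retained plasmid for insertions, but your flanking sequence distinguishes them.

A subtler point is that a potent enzyme has been held behind a switch during growth, and switches seldom close completely. In yeast, a repressed gene for a potent enzyme can still hinder growth, probably through trace expression. With Himar1, such leakage matters if the strain must last or the timing of insertions counts. It probably explains why Chlamydia loses C9 and is better served by E137K under promoter and riboswitch control.

Your cells will already be grown, and an insertion made yesterday proves mobility just as well as one made after induction. Early jumping may well occur, but it cannot produce a false yes.

The enzyme only has to be tolerated for as long as the job lasts, so keep C9 and its present switch. Induce as usual, harvest, and sequence deeply enough to find transposon ends joined to chromosome.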